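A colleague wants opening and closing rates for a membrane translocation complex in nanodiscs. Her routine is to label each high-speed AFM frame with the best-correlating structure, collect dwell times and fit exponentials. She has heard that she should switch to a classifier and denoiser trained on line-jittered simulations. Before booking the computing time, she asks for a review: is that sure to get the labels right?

No, but it is the better default. In simulations of such a complex, motion between scan lines more than halves static fitting's exact-state accuracy, and wrong labels corrupt dwell times. The network largely prevents misassignment on images from its own simulator and structures. Its real-frame assignments agree with independent structural evidence, though only a few images from one condition support this.

She should train it on clean and line-jittered renderings of simulated states, with jitter caps covering her distortion, and calculate the rates from its labels.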